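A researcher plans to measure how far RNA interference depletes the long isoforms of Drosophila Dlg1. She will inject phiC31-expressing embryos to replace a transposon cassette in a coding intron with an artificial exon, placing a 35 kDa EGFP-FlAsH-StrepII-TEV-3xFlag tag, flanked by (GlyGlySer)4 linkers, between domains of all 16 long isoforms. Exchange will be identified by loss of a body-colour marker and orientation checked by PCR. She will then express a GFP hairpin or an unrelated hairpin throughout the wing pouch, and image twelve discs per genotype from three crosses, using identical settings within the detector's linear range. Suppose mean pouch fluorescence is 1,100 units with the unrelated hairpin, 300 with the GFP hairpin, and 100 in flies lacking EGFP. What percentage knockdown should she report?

The 100 units in flies lacking EGFP represent autofluorescence and detector background, so they need to come off both measurements. That leaves 1,000 units of specific signal with the unrelated hairpin and 200 with the GFP hairpin. Since the settings are identical and the detector is linear, those values can be compared directly.

One thing I would consider is which molecules the hairpin can reach. The artificial exon is part of the mature dlg1 message, so targeting it destroys the whole tagged transcript, and the fluorescence follows the fusion protein itself. Isoforms lacking the exon are neither targeted nor seen, which suits a question about the long isoforms. An untagged allele would also escape. As dlg1 is X-linked, tagged males and homozygous females have no such allele, whereas in heterozygous females the result would describe only the tagged copy. That affects how the number is labelled, but leaves the calculation intact.

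I would also consider whether losing Dlg1 disturbs the epithelium enough to change mean fluorescence by itself. Strong depletion can alter polarity and cell packing, but geometry would have to change the signal severalfold to account for this drop, which is unlikely and would be obvious in the images. Measuring comparable depths within the pouch, and excluding the overlying peripodial layer, should keep that contribution small.

The figure to report is 80% knockdown, calculated as 1 − (300 − 100)/(1,100 − 100). I would describe it as an approximately 80% reduction in EGFP-tagged long-isoform Dlg1 protein in the wing pouch relative to the unrelated hairpin, and state the sex and zygosity of the larvae. The uncorrected figure of 73% would understate the depletion.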